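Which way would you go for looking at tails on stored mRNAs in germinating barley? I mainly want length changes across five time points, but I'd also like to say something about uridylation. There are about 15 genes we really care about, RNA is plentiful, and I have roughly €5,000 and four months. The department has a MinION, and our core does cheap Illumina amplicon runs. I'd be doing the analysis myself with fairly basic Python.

I'd make gene-specific 3' ligation amplicons, read them on the MinION for length, and send the same products for a cheap Illumina run for uridylation. Nanopore handles long tails well but terminal bases poorly, while Illumina reads the first few bases beside the adapter accurately. Ligation also captures the short and uridylated tails that oligo(dT) misses.

Use three biological replicates per time point, including dry seed, ideally from dissected embryos. Ligate 1 to 2 µg of DNase-treated total RNA to a preadenylated, 3'-blocked adapter carrying a UMI, using truncated T4 RNA ligase 2 KQ overnight at 16°C. Reverse transcribe from the adapter, with no extra Ts on the primer's 3' end, since they select against U-ended tails. Then amplify each gene separately for about 20 to 25 cycles, with a forward primer 200 to 400 bases upstream of the poly(A) site. Pool by sample and barcode the 15 pools. Keep bead cleanups generous, around 1.8x, to retain short products.

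One flow cell should comfortably give thousands of reads per gene per sample. Allow roughly €2,000 for two flow cells and library reagents, €1,200 for oligos and enzymes, and €700 for Illumina, leaving some for repeats. Ask the core for paired reads and about 20% PhiX.

Spend the first month piloting three genes alongside spike-ins with known tails, say 20, 60 and 100 As, plus one ending in two Us. These reveal PCR bias towards short tails and test the analysis. Dorado estimates tail length once configured for your primers, and cutadapt handles the Illumina trimming, leaving your Python to summarise lengths and count terminal Us. Do statistics on replicates rather than individual reads.

Both runs share the same ligation and PCR biases, so report U frequencies as amplicon estimates. Amplicons may overstate U at the start of the tail in particular. If you see it there, check ribodepleted RNA-seq reads spanning the UTR-tail junction at the same time point before interpreting it.

Direct RNA sequencing is better for PCR-free, transcriptome-wide lengths, but 15 samples would strain your budget and the standard adapter misses U-ended tails. Capillary sizing of the amplicons is a good fallback for length alone.

Finally, new transcripts arrive with long tails and can mimic readenylation of stored ones, so sample early and track pre-mRNA by intronic qPCR.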